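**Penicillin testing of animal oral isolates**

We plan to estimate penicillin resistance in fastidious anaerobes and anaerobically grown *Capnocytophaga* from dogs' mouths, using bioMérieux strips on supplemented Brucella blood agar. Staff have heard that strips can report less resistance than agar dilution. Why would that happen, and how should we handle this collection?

The cause is unknown. Slow or hazy growth may make strips read low. Agar dilution may instead read high if haze is counted as growth or penicillin decays during incubation. Suspension fluid and reading time can also differ between methods.

The gap itself is established: across mixed rare, fastidious anaerobes and *Capnocytophaga*, strips miss about half the resistance that agar dilution finds at 0.5 mg/L. It varies by genus, so our canine collection needs checking.

1. Retest strip-susceptible isolates by agar dilution, because misses can only be found among them.
2. Use doubling dilutions spanning the breakpoint in Brucella agar with 5% sheep blood, 5 mg/L hemin and 1 mg/L vitamin K, to support fastidious growth.
3. Spot about 100,000 colony-forming units, including reference strains to verify the plates.
4. Read after 48 hours anaerobically at 35 °C. Extend to 96 hours if drug-free controls grow poorly, so weak growth is not mistaken for inhibition.
5. Keep one breakpoint for both methods, so categories are comparable.
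6. Report the retested rate and its method, because the strip rate alone is probably too low.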